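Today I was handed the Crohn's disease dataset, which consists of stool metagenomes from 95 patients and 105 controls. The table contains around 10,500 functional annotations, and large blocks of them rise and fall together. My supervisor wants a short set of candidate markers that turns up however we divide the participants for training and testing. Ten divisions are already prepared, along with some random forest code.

My first instinct is to rank by SHAP and prune while AUC holds. But I'll be intersecting ten knee selections, where one miss eliminates an annotation, so I could classify well and have nothing to report. I'll instead average Gini importance across 20 differently seeded forests per division, which tends to keep selections steadier. Labs disagree about that, so I'll tally selections under both metrics on the same divisions. If patients prove easy to distinguish, successive pruning could throw away informative annotations without denting AUC. I'll therefore read the early rounds' lists too.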